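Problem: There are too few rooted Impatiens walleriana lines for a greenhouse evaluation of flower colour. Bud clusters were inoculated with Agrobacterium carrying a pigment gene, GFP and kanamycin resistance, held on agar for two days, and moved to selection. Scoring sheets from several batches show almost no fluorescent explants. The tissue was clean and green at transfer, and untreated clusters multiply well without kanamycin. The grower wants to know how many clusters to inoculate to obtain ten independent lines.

Correct the co-culture before calculating a batch size. Two days is too short for this tissue, and even three to five gives very little, so scaling up would mostly multiply the failures. Allow six or seven days, after which roughly three explants in ten may express GFP.

Simply leaving the agar plates longer invites bacterial overgrowth. Barely damp paper holds the bacteria back for as long as ten days, so change the support and the duration together.

Take 5 mm clusters from cultures two to seven months old that have been transferred monthly. Soak them for 30 minutes at room temperature in bacteria at OD600 0.5, prepared in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone at pH 5.4. Draw off the liquid. Arrange ten per 100 mm dish on filter paper moistened with about 40 µL of inoculation medium, without agar. Keep them dark at 24°C for six days, inspecting for desiccation and bacterial spread.

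Transfer straight to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin. Allow five to eight weeks for shoots, elongate them on the same antibiotics, and reduce kanamycin to 35 mg/L for rooting.

Support for this schedule is narrow, so verify it in your cultivar. Run three, five, six, seven and nine days, each on four plates of ten, twice. Record GFP, browning and overgrowth at one fixed interval from inoculation, and keep the shortest period with near-best expression and healthy regrowth. If clean tissue still expresses poorly, try more time before vacuum infiltration or extra wounding.

Now size the batch from your pilot. Count only uniformly fluorescent rooted plants with molecularly confirmed integration, and no more than one per original cluster.

Clusters needed = lines wanted × clusters inoculated in the pilot ÷ confirmed independent lines from the pilot.

Add a margin for losses. Using the fluorescent percentage instead would overestimate your yield.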